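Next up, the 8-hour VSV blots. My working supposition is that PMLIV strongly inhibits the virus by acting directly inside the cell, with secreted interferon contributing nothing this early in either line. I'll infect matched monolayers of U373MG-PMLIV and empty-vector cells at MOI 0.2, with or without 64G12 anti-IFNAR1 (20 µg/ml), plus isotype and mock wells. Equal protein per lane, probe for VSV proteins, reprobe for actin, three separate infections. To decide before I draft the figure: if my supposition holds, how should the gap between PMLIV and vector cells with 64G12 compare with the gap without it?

Under the supposition, PMLIV restricts VSV from within the cell and secreted interferon contributes nothing by 8 hours. Blocking IFNAR1 then removes nothing from either line, so any change in the gap would have to come from a side effect of the procedure.

The antibody preparation is the main candidate. Receptor binding should not obstruct VSV entry, which uses the LDL receptor family, and 64G12 is a neutralising antibody. Its buffer might contain azide, but a typical 1 mg/ml stock with 0.02 to 0.1% azide would give roughly 0.06 to 0.3 mM after dilution. Any metabolic effect should be modest, shared by both lines and visible with a buffer-matched isotype.

The remaining handling is similarly even. Medium changes and lysis affect both monolayers alike, and at MOI 0.2 only about 18% of cells are initially infected, making substantial cell loss unlikely by 8 hours. Host shutoff will barely deplete long-lived actin, and reprobing comes after the viral signal is recorded.

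Incomplete receptor blockade could make interferon-dependent protection look independent. However, 20 µg/ml is roughly 130 nM, a generous dose against the little interferon expected this early. It also cannot alter the prediction, since there is supposedly no interferon effect to block. Showing that the antibody suppresses interferon-induced STAT1 phosphorylation would support the reverse inference from blot to mechanism.

If the supposition holds, the gap should be essentially the same with and without 64G12. VSV proteins should be strong in vector cells and much weaker in PMLIV cells, by a similar ratio in untreated, isotype and 64G12 lanes.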